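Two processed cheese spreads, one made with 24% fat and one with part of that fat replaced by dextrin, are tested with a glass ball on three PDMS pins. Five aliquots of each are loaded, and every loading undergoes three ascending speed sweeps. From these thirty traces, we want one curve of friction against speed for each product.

Write friction on sweep k as μₖ = μ₀ − bₖ, where μ₀ describes intact spread and bₖ is the loss from earlier sliding, which apparently merges droplets into a fat film. Averaging sweeps gives μ₀ − (b₁ + b₂ + b₃)/3. Since the losses depend on formulation, they need not cancel between products. Since they accumulate, b₁ is smallest.

It follows that each representative curve should average only the five first sweeps, speed by speed. Average sweeps two and three separately, and gauge shear stability from each aliquot's peak values using (μ₁ − μ₃)/μ₁. The film is inferred, so check by microscopy.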